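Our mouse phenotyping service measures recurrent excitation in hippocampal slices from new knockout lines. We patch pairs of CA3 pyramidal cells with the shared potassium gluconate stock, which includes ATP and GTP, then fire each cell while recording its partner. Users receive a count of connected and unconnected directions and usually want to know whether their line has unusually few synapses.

1. Before calling a line sparsely connected, interleave standard and ATP/GTP-free internals in separate, matched slices from each genotype. Nucleotides spilled during approach may silence connections, even when recordings look flawless.
2. Collect roughly 500 directions per condition, because distinguishing 1% from 4% takes that many. Monitor rundown.
3. Compare connections per tested direction, with intervals clustered by animal. A clearly higher nucleotide-free rate indicates masking.
4. Apply no fixed correction, since evidence is limited to rats and mice may differ. Without this comparison, report only a detection rate and the solution.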